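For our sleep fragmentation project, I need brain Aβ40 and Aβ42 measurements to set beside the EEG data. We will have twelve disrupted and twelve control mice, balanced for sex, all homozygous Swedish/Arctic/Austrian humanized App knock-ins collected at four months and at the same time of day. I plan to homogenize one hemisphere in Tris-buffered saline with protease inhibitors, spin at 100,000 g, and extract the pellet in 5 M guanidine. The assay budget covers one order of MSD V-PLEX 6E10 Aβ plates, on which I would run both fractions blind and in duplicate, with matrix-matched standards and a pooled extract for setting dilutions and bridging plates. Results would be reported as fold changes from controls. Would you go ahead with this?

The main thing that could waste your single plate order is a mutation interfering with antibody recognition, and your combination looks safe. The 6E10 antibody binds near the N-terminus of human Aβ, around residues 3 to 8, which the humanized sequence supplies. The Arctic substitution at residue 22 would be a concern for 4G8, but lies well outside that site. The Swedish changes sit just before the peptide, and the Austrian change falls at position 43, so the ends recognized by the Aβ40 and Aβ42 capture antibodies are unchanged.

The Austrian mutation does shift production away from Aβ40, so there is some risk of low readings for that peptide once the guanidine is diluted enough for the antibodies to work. If the pool showed that no dilution worked, your only order would already be spent. So which kit is most likely to quantify scarce peptide in these extracts? An intact epitope suggests that an antibody will bind, but sensitivity also depends on background, accessibility and the peptide forms present.

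The sequence cannot supply the ranking. When tested experimentally in young mice of this genotype, the 4G8 panel appears more sensitive, despite the Arctic change within its site. That evidence is thin, the size of the advantage is unknown, and it does not mean that 6E10 fails.

I would spend the order on 4G8 plates and keep the rest of the design. Titrate the pool first, beginning with undiluted saline extract and guanidine extract at 1:20, with 250 mM guanidine in the corresponding standards. Confirm that Aβ40 and Aβ42 each dilute linearly above the quantification limit. Any constant under-reading of Arctic peptide should cancel in your fold changes.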